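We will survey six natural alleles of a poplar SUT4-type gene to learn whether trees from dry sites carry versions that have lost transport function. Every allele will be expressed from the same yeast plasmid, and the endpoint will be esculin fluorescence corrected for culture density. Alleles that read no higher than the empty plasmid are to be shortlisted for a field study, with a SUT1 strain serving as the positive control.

Scoring at the conventional 1 mM esculin could shortlist functional alleles as losses, even with a strong SUT1 control. That false negative is known for potato StSUT4 in yeast. It is a reason to check the poplar protein, and so is the mixed experience of different laboratories.

Our default will be 8 mM esculin in 25 mM citrate, pH 5. Before the survey, the reference allele, SUT1 and empty plasmid will share a plate at 1 and 8 mM, each with buffer alone, 20 mM sucrose or 20 mM sorbitol. After an hour at 30 °C and two washes, we will calculate fluorescence/OD600 and subtract the empty-plasmid value for the corresponding concentration.

The survey will use the lowest concentration at which the reference exceeds background and responds to sucrose much more than to sorbitol. Any allele remaining at baseline will undergo a plasma membrane localisation check followed by a radiolabelled sucrose assay. Only those that reach the membrane and still fail will be shortlisted as having lost transport function.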